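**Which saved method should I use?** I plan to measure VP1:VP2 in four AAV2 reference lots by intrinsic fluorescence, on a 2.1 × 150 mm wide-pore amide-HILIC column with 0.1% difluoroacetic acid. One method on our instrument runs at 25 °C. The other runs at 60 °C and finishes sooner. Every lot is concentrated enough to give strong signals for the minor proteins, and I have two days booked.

**Best answer:** Most people would worry about detecting such minor components, but your strong signals settle that.

I would look instead at how you name them. Two related molecules will be distinguished solely by how fast they travel, and whenever conditions bring their speeds together, one gets counted as the other. People selecting self-cleaving DNA meet this on gels: leftover salt lets some intact strands fold and run with the shorter, cut product, so uncut DNA is scored as cut.

Your equivalent of the salt is column heat. It weakens retention in HILIC, and for AAV2 it crowds VP1 into VP2. The direction of the error is something you have to know about this separation: VP2 gains at VP1's expense. You could report VP1-poor lots that are nothing of the kind.

Use the 25 °C method, which separates the pair nearly to baseline. At 60 °C the ratio can fall by about half, enough to swap their ranking, while you still see three peaks and excellent repeatability.

Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min, leaving time for later elution. Expect VP3, then VP1, then VP2. Check recovery and carryover, and confirm a deep valley between the last two peaks before integrating them separately.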